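A red pellet can form in Congo red medium containing no bacteria at all, because gentamicin precipitates the dye. An assay that credits all lost dye to binding by bacterial polysaccharide then reports too much polysaccharide.

Counts of mycobacteria in stagnant tap water also run high. Other organisms survive the disinfectant meant to remove them, and their colonies get counted. Each separation catches more than it was designed for.

**Exercise**

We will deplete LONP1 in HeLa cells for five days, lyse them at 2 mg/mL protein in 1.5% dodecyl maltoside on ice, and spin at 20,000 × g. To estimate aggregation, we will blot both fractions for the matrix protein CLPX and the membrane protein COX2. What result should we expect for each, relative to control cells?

**Solution**

The pellet is another indiscriminate catch. Resistant aggregates correspond to polysaccharide-bound dye or true mycobacteria, while the extras are probably unextracted membranes or loose assemblies. Expect both proteins to shift into the pellet, inviting the mistaken conclusion that they have aggregated alike.

The analogy cannot tell us which is overstated. It is a particular fact of these cells that sonication largely releases COX2 and leaves CLPX insoluble. Therefore divide each lysate before centrifugation, and sonicate one half on ice with eight 5-second pulses. Spin the halves identically and compare pellet/(pellet + supernatant). If CLPX holds while COX2 moves to the supernatant, describe that COX2 as detergent-insoluble but sonication-sensitive.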